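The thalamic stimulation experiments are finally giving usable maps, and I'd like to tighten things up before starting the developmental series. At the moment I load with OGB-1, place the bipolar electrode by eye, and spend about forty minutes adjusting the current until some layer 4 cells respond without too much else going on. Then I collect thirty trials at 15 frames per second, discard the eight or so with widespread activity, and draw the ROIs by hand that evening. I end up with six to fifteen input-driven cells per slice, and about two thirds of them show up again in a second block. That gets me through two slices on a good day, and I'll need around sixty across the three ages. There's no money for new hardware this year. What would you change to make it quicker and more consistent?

I'd stop turning the current down to avoid the widespread activity, since that probably explains both the forty minutes of tuning and the lost trials. These are likely UP states, network bursts that can start at lower currents than most direct spiking, so avoiding them also loses the cells you want. Keep the input strong and map in ACSF with 4 mM calcium and 4 mM magnesium, using chloride salts without phosphate or sulfate. This raises spike threshold and suppresses polysynaptic recruitment. If bursts persist, add 50 µM D-APV, but be cautious at the youngest age, where NMDA receptors carry more of the thalamic response. Both can hide direct responders, and bursts may not come first in your preparation, so compare current series with your usual ACSF in a few slices, then fix one recipe for all ages. If reliable short-latency spikes appear well below burst threshold, or natural recruitment is the measurement, keep normal ACSF and try 20 to 30 seconds between trials.

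Next, replace the tuning with a fixed routine. Position the electrode against a reference photograph for each age, and put a field pipette in layer 4, if you have an amplifier, to reject poorly connected slices within five minutes. Run about six currents, three trials each, and pick one that reliably evokes bursts in normal ACSF. Switch solutions and map once the bursts are gone, checking that the early field potential is preserved. That should take about ten minutes plus wash-in.

Automate the ROIs with Suite2p or Cellpose, both free, segmenting on the mean image because OGB-1 signals are small. A quick post-stimulus minus baseline image at the rig will show whether a slice is worth continuing. Subtract neuropil, reject burst trials by a fixed rule, and count only responses beginning within one or two frames. Keep the burst rate too, as it may change with age.

Two thirds repeating isn't surprising for cells near threshold, and stronger input should help. Report response probability per cell, with sham trials to set the false positive rate. At 15 frames per second you can't separate direct from disynaptic firing, so check latency and jitter with a few cell-attached recordings per age.

Pilot the youngest and oldest ages first, then interleave ages and spread the slices across litters. Three or four slices a day seems a reasonable target.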